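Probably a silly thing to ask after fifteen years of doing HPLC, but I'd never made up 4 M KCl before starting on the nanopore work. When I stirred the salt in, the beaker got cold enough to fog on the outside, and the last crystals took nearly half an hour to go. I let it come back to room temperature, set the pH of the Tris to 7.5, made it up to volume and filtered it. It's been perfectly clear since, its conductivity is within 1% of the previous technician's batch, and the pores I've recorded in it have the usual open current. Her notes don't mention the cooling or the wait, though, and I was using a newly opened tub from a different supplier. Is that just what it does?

Yes, that's just what it does. KCl absorbs heat as it dissolves, and at 4 M that is enough to cool the solution by around 15 °C, so fogging is normal. You're also close to saturation, and the cold lowers the solubility further, which is why the last crystals take so long. Any supplier's KCl will do the same, and your predecessor probably just stopped noticing.

You were right to let it warm up before setting the pH and volume, since the pH of Tris shifts by about 0.03 units per degree. With matching conductivity and normal open currents, the batch is good to use.

Next time, you can speed things up by standing the beaker in lukewarm water. Store the bottle tightly capped at room temperature, as evaporation or a cold fridge can bring crystals out.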